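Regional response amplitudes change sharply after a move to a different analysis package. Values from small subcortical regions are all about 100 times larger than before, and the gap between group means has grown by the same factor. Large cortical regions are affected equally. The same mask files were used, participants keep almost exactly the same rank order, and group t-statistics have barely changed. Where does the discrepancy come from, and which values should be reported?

This is almost certainly a difference in units. A uniform factor of 100, with ranks and t-statistics preserved, most likely means that one package gives fractional change and the other percent. Alternatively, they may scale intensity to different targets, such as 100 in SPM and 10,000 in FSL.

To confirm, check each package's scaling and convert one participant by hand. Percent signal change is 100 times the beta times the peak height of a single modelled event or block, divided by the region's baseline in the same scaled data. Check that contrast weights match too. The two results should then agree closely.

Report percent signal change from one pipeline throughout, stating the package, version and conversion. Task responses are typically around 0.1 to 2%, which makes a useful check. Your statistical conclusions stand.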